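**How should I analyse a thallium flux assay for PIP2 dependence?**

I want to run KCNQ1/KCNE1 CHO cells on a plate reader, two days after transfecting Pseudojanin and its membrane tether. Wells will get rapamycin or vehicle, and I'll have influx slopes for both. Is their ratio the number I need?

It isn't enough alone. Pseudojanin plus tether shuts down nearly all KCNQ1/KCNE1 current without rapamycin, so your vehicle wells share a loss that the ratio hides. Experience differs between labs, so check yours.

Transfect a matched batch with phosphatase-dead enzyme and tether. Flux is indirect, so patch fluorescent cells from both batches without rapamycin, at the same time after break-in, keeping even near-silent cells. Compare current divided by capacitance. If it matches, use your ratio. If the active batch is lower, report that and treat the ratio as covering only leftover activity.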